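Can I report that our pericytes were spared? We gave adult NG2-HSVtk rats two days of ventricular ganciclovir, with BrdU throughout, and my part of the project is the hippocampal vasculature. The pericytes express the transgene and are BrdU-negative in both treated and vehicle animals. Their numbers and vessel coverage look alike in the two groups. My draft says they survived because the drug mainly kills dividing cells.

**Best answer:** Yes, that is a sound reading. Reasoning from a low division rate goes wrong when a population starts proliferating during treatment. NG2 glia do this as they replace lost neighbors, which probably feeds successive waves of killing. Continuous high-dose infusion can thereby remove over 99% of them from the hippocampus within two days.

Your pericytes stayed BrdU-negative with the label available throughout, so they were not being drawn into division. Carrying HSVtk does little to a cell that remains quiescent, and your stable counts argue against cells having divided and disappeared unseen.

Go ahead with the ordinary comparison. Divide pericyte-covered vessel area by total vessel area, average within each animal for each hemisphere, and report the treated-minus-vehicle difference with its confidence interval. Limit the claim to this region and schedule.

Outcomes with these models are not consistent between groups, so check your own material. Confirm that the BrdU stain detects dividing cells elsewhere in the sections, and measure barrier leakage before also calling the vessels functionally intact.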